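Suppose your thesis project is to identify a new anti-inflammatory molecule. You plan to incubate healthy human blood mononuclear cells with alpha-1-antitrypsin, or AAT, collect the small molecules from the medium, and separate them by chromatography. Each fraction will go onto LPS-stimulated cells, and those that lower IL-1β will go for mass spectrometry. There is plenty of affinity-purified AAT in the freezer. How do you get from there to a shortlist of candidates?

You can only purify an activity that is present in your starting material, and that depends on which AAT you pick up. Filtrate made with native Zemaira takes something like a quarter to a half off IL-1β release. Make it with affinity-purified AAT, recombinant AAT or Prolastin, and you get no detectable reduction. Oxidize the Zemaira and its effect disappears too. So you could measure out that freezer stock perfectly and spend a year fractionating an inactive liquid.

Before you touch a column, exchange native Zemaira into PBS, away from oxidants. Prepare your freezer stock the same way if you hope to use it. With cells from several donors, incubate each product at four milligrams per milliliter for thirty minutes in serum-free RPMI. Put the supernatant through a three-kilodalton filter, since leftover AAT would lower IL-1β on its own. Make control filtrates from cells given PBS, and from each product with no cells. Now culture fresh cells in each filtrate for six hours with one microgram per milliliter of LPS, and measure secreted IL-1β. Don't substitute PCR, because the message doesn't detectably change.

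Look at the cell-free controls first. If they suppress, deal with carryover. Then look for a consistent drop below each donor's PBS control, larger than the scatter between wells.

Why should the brand matter? Zemaira is rich in free thiols, and the likely story is that a reducing step in manufacture frees cysteine 232. But oxidation might instead be spoiling a particular conformation or an accompanying protein. So don't assume that reducing your freezer stock will rescue it, and don't restrict your search to sulfur compounds. The inhibitor's identity is unsettled.

If both products fail, troubleshoot the assay and the Zemaira lot. If your stock passes, you may scale it up. If only Zemaira passes, make the big batch with that lot and start fractionating.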